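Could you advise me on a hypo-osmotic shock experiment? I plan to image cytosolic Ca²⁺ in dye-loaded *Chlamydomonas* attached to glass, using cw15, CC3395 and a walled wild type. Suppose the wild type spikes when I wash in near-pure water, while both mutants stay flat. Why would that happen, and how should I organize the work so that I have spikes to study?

That is the pattern to expect. Neither mutant spikes detectably under these conditions, while about half or more of walled wild-type cells do. With salt the order reverses, and cw15 responds at much lower concentrations than CC1021.

The reason remains unsettled. Contacts between wall and membrane might help cells sense the shock, but that idea is untested, and genetic background or altered physiology could instead raise the mutants' trigger threshold. Your comparison would reveal poor responders without choosing between these explanations.

The same plan works in either case. Load walled cells with Oregon Green BAPTA and Texas Red dextrans, then exchange their buffer at 3 ml/min for deionized water supplemented with 50 µM CaCl₂. Include a mock exchange with buffer. Take cell-body images 200-300 ms apart, with signal-to-noise no lower than 10. Since a typical spike is only about 6%, count anything above 3% in the smoothed, baseline-corrected green/red ratio for longer than one frame. Budget for a third to a half of cells remaining silent, and make CC1021 or CC125 your working strain.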